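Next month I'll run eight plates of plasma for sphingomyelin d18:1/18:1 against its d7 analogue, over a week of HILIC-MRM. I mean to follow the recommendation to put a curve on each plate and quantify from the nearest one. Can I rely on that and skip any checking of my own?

Slopes can drift despite d7, and this approach can roughly halve the CV. But it depends on my samples shifting with my calibrators, which curves alone can't show. If only the calibrators change, I could add error.

So I'll spread six pooled QCs through each plate, reinject sealed calibrator and QC aliquots early, midway and late, and compare first-curve with nearest-curve QC results. If nothing moves, one curve suffices. If only slopes move, I'll investigate the calibrators. If QC ratios follow the slopes, I'll use the nearest curve.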